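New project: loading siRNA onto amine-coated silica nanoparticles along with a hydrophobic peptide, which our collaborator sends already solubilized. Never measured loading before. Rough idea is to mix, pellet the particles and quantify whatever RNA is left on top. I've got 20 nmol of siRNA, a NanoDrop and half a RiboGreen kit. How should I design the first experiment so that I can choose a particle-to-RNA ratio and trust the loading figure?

Your depletion approach works, but first ask what the peptide is dissolved in. DMSO, DMF or detergent can distort RNA readings and change binding, and the peptide itself may precipitate RNA, mimicking loading.

I'd use 1 µg siRNA in 50 µL of RNase-free 10 mM HEPES, pH 7, at particle-to-RNA mass ratios of 0, 5, 10, 20, 40 and 80. Duplicates with and without peptide use 24 µg of your roughly 270 µg. Keep solvent constant and avoid phosphate. For porous particles, load the peptide first. Mix with RNA for 30 minutes, then spin at 15,000 g for 15 minutes.

Measure supernatants with RiboGreen, diluted at least 1:40, against your own siRNA standards in matched solvent. Save the NanoDrop for the stock, since stray particles scatter light. The particle-free tubes reveal peptide-driven losses, while a known RNA spike into supernatant from particles plus peptide reveals interference.

Confirm loading by releasing RNA from the pellets with heparin, starting around 1 mg/mL and including it in the standards. Free plus released RNA should total about 85 to 115% of input. If interference persists, compare free RNA on a gel.

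Choose the lowest ratio that binds at least 90% without aggregation, ideally checked by DLS, and report both percent bound and µg RNA per mg particles.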